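In lineage-labelled mouse cortex, closely apposed sister astrocytes, called doublets, stay common as proliferation declines. Expect about a fifth of labelled protoplasmic astrocytes to sit in doublets at postnatal days 4, 7 and 21 (P4, P7 and P21), although clone growth levels off after P7. Doublets also occur at all cortical depths, whereas recently divided pairs lie mostly in the upper layers. Counting doublets as fresh divisions therefore overestimates late proliferation and hides its upper-layer bias.

1. Measure proliferation with EdU, injected 24 or 48 hours before fixation, or with Ki67 staining. These markers reveal age and depth differences that doublet counts miss. A Ki67-negative result does not tell you when a cell last divided.
2. To identify sisters with multicolour labels, workable criteria are a shared colour combination found in under 2% of labelled astrocytes and a distance below 600 µm.
3. Report doublets separately, as spatial arrangement. A workable definition is sisters closer than the mean nuclear size, about 6 µm. State your threshold, and include a late age such as P21.
4. If you need to measure separation, one workable approach is to compare three-dimensional distances between EdU-positive sisters 24 and 48 hours after injection, fixing at both P4 and P7.

On average, newly divided sisters move apart at both ages, but less at P7. The likely explanation for persistent doublets is that some later pairs stall side by side, although lasting stalling isn't established. Alternatively, a fixed share of divisions may leave nuclei that never part, so some doublets could be single cells with two nuclei. The steps apply either way.

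The pattern holds in normal mouse cortex from P4 to P21, for protoplasmic astrocytes labelled at embryonic day 15. It isn't established for older animals, injured tissue, pial astrocytes, postnatally labelled lineages, or other regions or species. Some early doublets are cycling, and a pair caught in anaphase or telophase, or just seen dividing live, still counts as a fresh mitosis. EdU in both nuclei shows recent DNA replication, but not necessarily two separate cells. A shared rare label still indicates common ancestry.

To rely on doublet counts in any system, check first. Give EdU repeatedly throughout the 48 hours before fixation, since one pulse misses divisions. Confirm labelling in a dividing tissue from the same animal. Score doublets and single astrocytes at each age and depth you will compare. This tests whether doublets track proliferation, not why they persist. If most doublets are positive, well above single cells, and their frequency follows overall labelling, use them as a rough proxy there only. Otherwise, use EdU or Ki67.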